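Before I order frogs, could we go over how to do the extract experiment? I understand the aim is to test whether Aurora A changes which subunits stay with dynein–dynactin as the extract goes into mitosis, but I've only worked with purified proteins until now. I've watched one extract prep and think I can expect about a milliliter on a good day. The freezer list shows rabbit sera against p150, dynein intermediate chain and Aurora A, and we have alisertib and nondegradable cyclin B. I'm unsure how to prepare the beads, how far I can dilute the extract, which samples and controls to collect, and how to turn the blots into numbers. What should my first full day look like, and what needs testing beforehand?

Plan p150 and Aurora A IPs from four conditions: interphase and mitotic, each with DMSO or alisertib. The p150 IP averages over all dynactin, so it can miss a change confined to the small share bound to Aurora A.

Beforehand, check that the sera recognize frog proteins and that p150 brings down intermediate chain. Test whether Aurora A brings down both above preimmune background, and how much extract that takes. If binding is too weak or brief, use p150 alone. Titrate cyclin B and alisertib (try 1 to 20 µM), and order phospho-Aurora A, p50 and Arp1 antibodies. Bind about 5 µl serum per 25 µl protein A Dynabeads and crosslink with dimethyl pimelimidate, since IgG obscures p50 and Arp1.

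1. Prepare CSF extract, add cycloheximide (100 µg/ml), and release with 0.4 mM calcium for 45 minutes at 20°C.
2. Split into nine 100 µl aliquots, including one for preimmune beads. Add drug or DMSO, then cyclin B or buffer, keeping dilution below 10%.
3. After 45 to 60 minutes, confirm mitosis by sperm chromatin condensation in side aliquots. Save 2 µl inputs.
4. Dilute up to fivefold in cold XB with phosphatase inhibitors, and rotate with beads for an hour at 4°C.
5. Save unbound fractions, wash three times quickly with 0.1% Triton added, and elute in sample buffer.

Blot alongside an input dilution series to check linearity. Divide each background-subtracted subunit signal by p150, then normalize to interphase DMSO, across three independent extracts. In Aurora A IPs, also divide p150 by Aurora A, since subunits falling together just means less complex bound. A mitotic change in subunit ratios prevented by alisertib supports your idea, provided phospho-Aurora A fell and the extract stayed mitotic. Confirm bulk changes with the intermediate chain IP.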